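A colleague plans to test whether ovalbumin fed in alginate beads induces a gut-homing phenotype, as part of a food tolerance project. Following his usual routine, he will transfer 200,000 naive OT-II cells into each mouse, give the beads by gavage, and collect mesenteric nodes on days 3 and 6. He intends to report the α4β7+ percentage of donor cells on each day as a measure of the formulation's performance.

The plan treats the percentage as a property of the beads, although the number of transferred cells may contribute. After intraperitoneal ovalbumin and poly(I:C), large OT-II transfers give a higher α4β7+ fraction in mesenteric nodes on day 3 than 5,000-cell transfers, with the difference gone by day 5. Feeding antigen in beads is a different immunization, so he should begin with a dose comparison of his own.

He should give mice either 200,000 or 5,000 cells, feed them the same bead preparation, and stain node donor cells from both groups on days 3 and 6. The earlier harvest is the essential one, because agreement on day 6 cannot vouch for day 3. Before starting, he should decide how many percentage points would change his view of the formulation.

For each day, he then calculates the high-dose mean minus the low-dose mean, with a confidence interval. Where the interval excludes a difference of that size, his routine transfer can stand. Where it does not, he should retain a same-day 5,000-cell group and report the difference, its interval and both doses.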